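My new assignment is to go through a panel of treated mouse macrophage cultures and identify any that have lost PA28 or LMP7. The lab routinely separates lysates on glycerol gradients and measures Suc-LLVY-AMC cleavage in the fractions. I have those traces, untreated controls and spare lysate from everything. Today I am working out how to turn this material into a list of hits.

What catches my attention is that these peaks come from cell lysates, so they contain a mixture of proteasome forms. I cannot expect the strong PA28 dependence of purified cores. The peak may hardly move without PA28, perhaps because 19S caps keep the particles active, though that is untested. Cells lacking LMP7 also go on building cores, using β5 instead. Whether their cleavage goes down, up or nowhere depends on whose work I read, and the cause is unsettled.

That means every spare lysate gets a PA28β blot and an LMP7 blot, including those with ordinary traces. The bands will define my hits, though PA28β alone could overlook a PA28α or docking defect.

With such sparse and mixed evidence, I should first test our procedure on replicates of wild-type cells and both knockouts. I will divide summed peak activity by the control value and let the gaps and scatter set my cutoffs. Partial depletion may not mimic a knockout. If a culture clearly loses both PA28 and activity, I will suspect a second problem and check core α-subunits.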